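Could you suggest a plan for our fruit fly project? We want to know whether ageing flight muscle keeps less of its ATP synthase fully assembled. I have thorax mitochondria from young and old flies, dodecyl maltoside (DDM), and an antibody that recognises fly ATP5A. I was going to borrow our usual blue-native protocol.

Make high-resolution clear-native PAGE your primary assay. The Coomassie G-250 in blue-native gels can detach F1 from Fo, mimicking poor assembly, and swapping detergents while keeping the dye cannot exclude this.

Extract both ages at the same DDM-to-protein ratio. Omit Coomassie everywhere, and supply charge with 0.05% sodium deoxycholate and 0.02% DDM in the cathode buffer. Run cold, blot, and divide holoenzyme signal by total lane ATP5A for a semi-quantitative estimate.

Evidence for the splitting is qualitative, so run one fly extract both ways. F1 seen only with dye suggests an artefact.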